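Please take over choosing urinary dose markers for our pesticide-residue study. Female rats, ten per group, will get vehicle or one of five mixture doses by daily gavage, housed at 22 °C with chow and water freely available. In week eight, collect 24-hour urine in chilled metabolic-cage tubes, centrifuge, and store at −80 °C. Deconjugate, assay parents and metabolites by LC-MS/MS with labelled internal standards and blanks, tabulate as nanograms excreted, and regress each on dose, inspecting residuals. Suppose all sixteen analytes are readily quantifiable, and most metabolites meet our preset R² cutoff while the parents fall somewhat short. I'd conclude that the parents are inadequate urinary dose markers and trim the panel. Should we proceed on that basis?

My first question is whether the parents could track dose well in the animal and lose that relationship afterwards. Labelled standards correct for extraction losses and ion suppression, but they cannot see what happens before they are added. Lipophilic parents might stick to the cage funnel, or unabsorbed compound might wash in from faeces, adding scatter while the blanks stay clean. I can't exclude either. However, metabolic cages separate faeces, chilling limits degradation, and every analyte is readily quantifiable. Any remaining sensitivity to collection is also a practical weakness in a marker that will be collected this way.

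One more step lies between the instrument and the regression, where each concentration is multiplied by urine volume. With water freely available those volumes will differ, so what must be true for the conversion to help? A rat producing twice the urine should show about half the concentration. That is plausible for polar metabolites. A lipophilic parent, though, can re-equilibrate with blood across the kidney tubule, so its concentration may barely change with flow. In that case I would be multiplying a good dose signal by an unrelated, imperfectly collected volume.

Nor is there necessarily much dilution to correct, since these are uniformly housed rats and each sample pools 24 hours. The conversion could therefore do little for the metabolites while pulling the parents just under the cutoff, which is the very pattern supposed. Variable metabolism could produce it too, and inspecting residuals against dose would not separate the two explanations. So far I could say only that the parents fall short when expressed as amounts.

I would collect and assay as planned, but keep the whole panel until each analyte has also been fitted against dose as measured concentration in the same animals. I would use concentration unless amount clearly improves the fit, and apply the preset cutoff after that comparison.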